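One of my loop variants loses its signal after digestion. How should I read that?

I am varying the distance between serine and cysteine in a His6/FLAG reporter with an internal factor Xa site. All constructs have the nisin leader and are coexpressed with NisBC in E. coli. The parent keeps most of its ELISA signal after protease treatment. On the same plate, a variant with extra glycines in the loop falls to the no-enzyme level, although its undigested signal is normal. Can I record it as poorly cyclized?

Signal survives in this assay when a thioether holds the two tags together, so it reflects how the enzyme handled the whole peptide, tags included. That can mislead you when you change synthetase. In particular, a FLAG-bearing core that suits NisBC may fail with ProcM, and then the first remedy to try is the less charged HA tag.

You have used NisBC throughout, and your parent shows on the same plate that it accepts these very tags. What you changed was the loop. So yes, record the variant as having no detectable ring across the cleavage site under these conditions, and keep FLAG.

Report percent resistance in the ordinary way, as 100 times the digested reading over the mock-digested reading, with replicate cultures. Show the no-enzyme and ring-residue alanine controls beside it. The normal undigested signal already argues against poor expression.

If you want to know which step suffers, look for the 18 Da loss that marks dehydration and use fragmentation to examine closure. Otherwise, carry on with your spacing series.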